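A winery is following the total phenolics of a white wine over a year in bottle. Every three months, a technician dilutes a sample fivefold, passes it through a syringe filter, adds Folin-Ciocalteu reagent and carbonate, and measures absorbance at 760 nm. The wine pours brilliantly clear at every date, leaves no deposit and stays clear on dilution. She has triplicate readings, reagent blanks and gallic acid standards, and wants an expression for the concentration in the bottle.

Begin with what generates the colour. Let D be the response of dissolved reductants and P the response of material carried on particles, both in gallic acid equivalents. A whole sample can give D + P, whereas one cleared before the reaction gives only D. With a cloudy extract, P can be substantial, so you would develop the colour first and filter just before reading.

This wine has neither haze nor deposit before it reaches the filter. P is therefore effectively zero, and the technician's usual procedure stands.

The standards define the line A = mc + b, where A is blank-corrected absorbance, c is concentration, m is the slope and b is the intercept. Rearranging gives c = (A − b) / m for the diluted wine. Undoing the dilution gives:

Concentration in the bottle = 5 × (A − b) / m.

Apply this to readings within the calibrated range and average the triplicates for each date. Report gallic acid equivalents, remembering that other reductants, including sulfite and ascorbate, can contribute.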